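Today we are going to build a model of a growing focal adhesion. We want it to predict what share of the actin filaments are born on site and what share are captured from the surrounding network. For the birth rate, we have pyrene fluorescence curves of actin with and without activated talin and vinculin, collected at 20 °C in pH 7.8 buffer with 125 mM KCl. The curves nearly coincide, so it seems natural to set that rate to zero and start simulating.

Enter that zero, and the model must tell you that every filament is captured. So ask whether the number applies to a cell. It came from a solution seventeen degrees too cold and noticeably too alkaline. Under those conditions, salt screens binding enough to wipe out this pair's nucleation. Make the solution warm and neutral, and nucleation can be substantial at 100 mM KCl, perhaps because actin offers more small nuclei to stabilize. No correction factor will recover that from overlapping curves, particularly as the separate effects of heat and pH are unknown.

We must request new input, with salt, temperature and pH set together. Specify 37 °C, pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Half the sum of each ion's concentration times its squared charge gives an ionic strength near 110 mM. Ask for MOPS titrated warm, prewarmed solutions and a temperature reading from within the cuvette.

The experimenter should first find an actin concentration with a measurable lag, starting around 1.5–2.5 µM and going down if necessary. Then come actin alone, each protein and the pair, with one partner varied at low micromolar concentrations. We divide each maximum slope by its actin-only counterpart. That ratio measures stimulation, so we also need TIRF filament counts before treating it as filament birth.

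Insist on a companion run at 25 mM KCl, pH 7.8 and 20 °C, because dead protein also gives zero. If both runs fail, question the preparation and activation. Talin requires release of autoinhibition beyond exposure of its vinculin sites, and vinculin requires disruption of both head-tail contacts.

Given a positive warm result, our model needs three further inputs. A salt series toward 150 mM covers a range where activity is still unestablished. Elongation from about 100 pM spectrin-actin seeds supplies a separate capping term, which may persist when nucleation is gone. A repeat with profilin should lower the birth rate considerably. Only then do we simulate, stating that our parameters describe permanently activated mutants.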